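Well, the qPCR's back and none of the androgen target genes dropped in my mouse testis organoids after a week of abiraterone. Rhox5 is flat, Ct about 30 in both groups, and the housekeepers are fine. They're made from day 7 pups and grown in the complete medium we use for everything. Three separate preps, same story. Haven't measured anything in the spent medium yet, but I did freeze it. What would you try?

Measure testosterone in that frozen medium, alongside unused complete medium. My best bet is that the controls make too little androgen for abiraterone to remove. Day 7 testes have low output, especially without LH or hCG, and Rhox5 at Ct 30 could simply be at its unstimulated level. Use LC-MS/MS if available, since abiraterone can interfere with steroid immunoassays.

If testosterone is low in both groups, add hCG, starting around 5 to 50 IU/L, and check Cyp17a1 and Hsd3b1 to confirm that Leydig cells survived.

If unused medium contains appreciable androgen, it is bypassing the drug. Check the recipe for testosterone, serum and lipid rich supplements, then omit the source or use charcoal stripped serum.

If the organoids make testosterone and it hasn't fallen, try fresh abiraterone at 1 to 5 µM, replenished at each change. If it has fallen substantially, the drug worked, and either enough androgen remains or your Sertoli cells aren't responding.

In the next prep, compare vehicle, hCG, hCG plus abiraterone, and that combination plus 10 to 100 nM DHT, with adult testis RNA as a qPCR control. If even DHT doesn't raise Rhox5, stain for AR and SOX9, and either mature the organoids longer or use secreted testosterone as your readout.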